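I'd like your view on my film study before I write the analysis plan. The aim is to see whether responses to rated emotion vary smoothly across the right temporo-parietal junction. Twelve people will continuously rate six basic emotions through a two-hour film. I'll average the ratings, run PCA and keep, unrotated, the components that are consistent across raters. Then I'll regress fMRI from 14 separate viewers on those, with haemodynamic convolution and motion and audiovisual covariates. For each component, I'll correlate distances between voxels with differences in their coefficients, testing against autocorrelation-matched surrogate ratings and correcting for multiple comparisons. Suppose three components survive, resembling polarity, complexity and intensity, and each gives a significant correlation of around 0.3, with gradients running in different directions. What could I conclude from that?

The ratings come from different people than the scans, and the components are chosen without looking at the brain data, so the predictors aren't tailored to the result. Your surrogates are regressed on the same images, which means the null maps inherit their spatial smoothness. A significant correlation of 0.3 would therefore reflect more spatial order than equally slow, unrelated predictors produce.

I do wonder about leaving the components unrotated, since another rotation would give different maps. But rotating three retained components only re-expresses the same three-dimensional space. The fitted response in every voxel stays identical, and the new coefficient maps are weighted sums of the old ones. The individual directions and correlations would change, but the smooth variation in tuning would still be there. Rotation would matter if you claimed that these were the brain's uniquely preferred axes. Your question is whether responses vary smoothly, and axes fixed in advance from the ratings are a sound way to ask it.

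So you could conclude that responses to rated emotion are topographically organised across the right temporo-parietal junction during this film. Sensitivity to the components you describe as polarity, complexity and intensity changes gradually with position, in overlapping gradients that run in different directions. The spatial relationship is moderate, with nearby voxels tending to have more similar tuning than distant ones.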